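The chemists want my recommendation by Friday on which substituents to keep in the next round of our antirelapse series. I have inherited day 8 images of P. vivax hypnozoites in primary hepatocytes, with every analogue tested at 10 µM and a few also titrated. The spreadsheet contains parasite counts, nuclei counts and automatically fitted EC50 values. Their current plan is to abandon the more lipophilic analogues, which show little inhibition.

Before I compare substituents, I need to know whether those weak analogues hurt the hepatocytes. Hypnozoites disappear from images through clearance, which often fails in injured cultures. Counts can reach a trough and rebound at higher doses, so the branch we are about to abandon could contain our most potent compounds.

First, I will compare each well's nuclei with vehicle and recalculate inhibition as 100 × (vehicle − test)/(vehicle − positive control). I want 40–50 hypnozoites per vehicle well and 200 nM nigericin as the control.

Second, and most important, any analogue losing roughly 20% or more of its nuclei gets no rank yet. It goes back for testing however poor its inhibition looks, at 1 and 0.1 µM first if wells are scarce. Nontoxic analogues above about 75% inhibition advance directly.

Third, the candidates get duplicate series of about twelve threefold dilutions from 50 µM. I will measure toxicity afresh in these cultures, since single wells often miss it and HepG2 data predict it poorly.

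Fourth, I will find each CC20, the concentration that removes 20% of nuclei, or report a bound. Points showing both toxicity and rebound stay on the plot but come out of the sigmoid fit. Leaving them in could flatten the maximum and distort the EC50, so the inherited fits need redoing. A rebound without host damage sends me to check precipitation, dispensing and segmentation.

Fifth, I will credit a substituent only for reproducible inhibition without nuclei loss. Even 15–20% loss can accompany nonspecific reductions, and a threefold gap between toxicity and parasite EC50s is insufficient by itself. If I suspect slow clearance, I will request a readout at days 12–20.

On Friday I will list the toxic analogues as undecided. Most may prove nonselective, and the rebound's typical size is unknown, so our own titrations must settle it.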